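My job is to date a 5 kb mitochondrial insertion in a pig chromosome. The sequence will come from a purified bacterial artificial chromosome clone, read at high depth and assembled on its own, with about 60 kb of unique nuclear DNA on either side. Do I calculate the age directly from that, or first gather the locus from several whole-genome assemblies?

I'll be reading time from the differences between two similar sequences, and that can go wrong when they are sequenced together and one greatly outnumbers the other. In whole-genome pig assemblies, mitochondrial reads probably overwrite the occasional insertion, taking it from about 90% to 98% identity and shrinking its apparent age fivefold.

For that to happen, the assembler has to be given those reads. This DNA is one nuclear fragment propagated in bacteria, which have no mitochondria, and no whole-genome reads enter its assembly. The only mitochondrial-looking sequence in the data is the insertion itself.

I'll date it directly. I'll align it to the mitogenome, remove any control region, keep alignments longer than 150 bp, and give the age as a range.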